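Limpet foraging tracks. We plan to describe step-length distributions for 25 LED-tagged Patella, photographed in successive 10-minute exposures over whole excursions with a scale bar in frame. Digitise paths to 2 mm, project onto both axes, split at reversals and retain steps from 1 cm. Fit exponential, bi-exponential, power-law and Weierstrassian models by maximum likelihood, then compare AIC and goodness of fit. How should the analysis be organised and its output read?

The 1 cm minimum sets the lower bound of every fit. It is five times the digitising resolution, so it mainly removes reversals that could be tracing jitter. Truncation leaves an exponential's rate and a power law's exponent unchanged, and only reweights the components of a mixture. With every model normalised from 1 cm and fitted to the same steps, the comparison is fair, and its conclusions apply to steps above that length.

Join successive exposures into whole excursions before extracting steps, so that frame boundaries do not cut long moves. Fit each animal separately, treating the two axes as a consistency check. Tabulate step counts, parameters, AIC differences, Akaike weights and bootstrapped goodness of fit, and overlay the models on log-log survival plots.

An exponential indicates one movement scale, a bi-exponential two, a power law scale-free steps over the observed range, and a Weierstrassian model a geometric hierarchy of scales. AIC differences below about 2 are indecisive. Accept a winner only if it also fits adequately, and report how many animals favour each model.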